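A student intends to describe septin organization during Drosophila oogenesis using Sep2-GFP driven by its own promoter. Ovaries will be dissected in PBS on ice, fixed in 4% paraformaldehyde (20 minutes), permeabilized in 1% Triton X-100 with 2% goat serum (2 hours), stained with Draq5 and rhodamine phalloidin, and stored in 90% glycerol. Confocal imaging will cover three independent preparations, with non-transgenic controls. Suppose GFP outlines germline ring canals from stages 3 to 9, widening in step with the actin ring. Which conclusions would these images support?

The main thing to weigh is whether the preparation could create those rings. Fixation can shrink tissue or shift loosely bound protein, and two hours in 1% Triton can extract some of the soluble pool. However, the detergent comes after crosslinking, and ring canals are sturdy structures that preserve well in 4% paraformaldehyde. An artefact would have to recruit GFP specifically to canals over a wide range of sizes and stages in all three preparations. Small changes in diameter or contrast are much more likely than that, so the description doesn't depend on live imaging.

Because the green ring follows a very bright actin ring, I would also consider phalloidin signal leaking into the GFP channel. That would widen in step with actin too. But rhodamine emits very little in a normal GFP detection window, and your non-transgenic ovaries, stained and imaged identically, would reveal it directly.

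The remaining consideration is that you are seeing a tagged protein. Its own promoter makes gross overexpression unlikely, and orderly rings that follow development are not what you would expect from nonspecific aggregates. It is a reasonable reporter for Sep2, and naming it as Sep2-GFP in the results is sufficient qualification.

The images would support the conclusion that Sep2-GFP is associated with germline ring canals from stages 3 to 9, and that the septin-containing ring enlarges along with the actin ring. Since the divisions that form these canals finish in the germarium, the association is present long after cytokinesis. The student can report both diameters by stage, recognizing that growth is inferred from different fixed egg chambers. The images would not establish that Sep2 binds actin directly, forms filaments of a particular orientation, or is required for canal growth or stability. A claim about function would need mutants or germline knockdown.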